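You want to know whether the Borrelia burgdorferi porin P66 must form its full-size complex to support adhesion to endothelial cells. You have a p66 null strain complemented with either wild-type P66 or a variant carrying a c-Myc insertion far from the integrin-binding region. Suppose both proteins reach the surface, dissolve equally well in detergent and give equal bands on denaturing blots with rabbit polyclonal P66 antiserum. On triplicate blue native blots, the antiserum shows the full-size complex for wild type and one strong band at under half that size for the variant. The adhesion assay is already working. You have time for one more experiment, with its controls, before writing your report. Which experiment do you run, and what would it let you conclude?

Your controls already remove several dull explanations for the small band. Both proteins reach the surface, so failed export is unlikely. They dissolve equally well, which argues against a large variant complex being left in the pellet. Equal denaturing bands argue against poor expression or degradation, but they only test recognition of unfolded protein. What shows that this serum could see the variant once it is assembled? None of your controls does. Packing subunits together buries some surfaces, and the insertion might disturb those left exposed. Even a polyclonal could therefore show the small form and overlook the large one. I cannot tell from these facts whether it has.

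Any conclusion from adhesion would rest on that untested point. If the variant bound cells normally, you might declare the complex unnecessary while it was there all along.

I would spend the last experiment on a blue native blot probed with anti-Myc, beside matching lanes probed with the antiserum. Use wild-type and null extracts to locate the complex and identify background bands.

If Myc appears at full size, some complex forms, and this variant cannot show that assembly is dispensable. If it appears only lower down, a defect in assembly or detergent stability becomes more credible. No Myc signal at all would be uninformative, because tags can be hidden too. I am confident in this priority, though none of these outcomes would settle what adhesion requires.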